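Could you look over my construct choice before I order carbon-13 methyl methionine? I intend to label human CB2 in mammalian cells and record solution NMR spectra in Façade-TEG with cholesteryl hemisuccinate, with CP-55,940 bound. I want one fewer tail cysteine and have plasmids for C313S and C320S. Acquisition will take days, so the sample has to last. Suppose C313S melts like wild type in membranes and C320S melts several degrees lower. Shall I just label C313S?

Save the label until you have compared them purified, because these two mutants change places in your NMR detergent. C313S removes the palmitoylated cysteine and is strongly destabilized there, however healthy it looks in membranes. C320S gives up little stability there. Losing the palmitate is a likely reason for the C313S defect, though the serine itself could weaken packing in a way the bilayer hides.

Here is the plan I would follow.

1. Express wild type and both mutants unlabeled in one batch of cells. Allow extra culture for C320S, which expresses less well.
2. Reserve some membranes, and purify all three into Façade-TEG with cholesteryl hemisuccinate, keeping CP-55,940 at 10 μM.
3. Hold replicate purified samples at 42 °C, moving aliquots onto ice over time.
4. Assay G protein activation, and express it as a fraction of each sample's starting activity.
5. Compare the reserved membranes using matched ligand, heating and assay, to see whether either mutant's standing against wild type shifts beyond replicate scatter.

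Let the purified samples decide, and spend the methionine on the longer-lasting mutant, which you should expect to be C320S.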